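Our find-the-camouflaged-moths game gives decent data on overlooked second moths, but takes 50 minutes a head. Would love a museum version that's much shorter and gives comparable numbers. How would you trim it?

I'd aim for about five minutes per visitor and make up the lost trials with more visitors. That can give you a good group estimate of overlooked second moths, although individual scores will be too noisy to mean much.

Start with two practice scenes, then run about 20 scored ones: eight with an obvious and a well-hidden moth, six with a hidden moth alone, two with an obvious moth alone and four empty. If your current proportions are very different, keep those instead, because expectations affect when people stop looking. Use your existing data to choose scenes where the hidden moth is found alone about 60 to 80 percent of the time. Avoid picking those with the biggest second-moth effect, since that partly selects noise. Rotate versions so that each hidden moth appears alone for some visitors and paired for others, with nobody seeing the same background twice.

Keep the scoring and time limit, and let players decide when they have finished each scene. Rushing them changes the miss rate, so if searches typically exceed 15 seconds, drop to about 12 scenes. Say "zero, one or two moths", including on signs, unless your original promises at least one. That promise keeps people hunting for a first moth, which can raise lone-moth scores and make the second-moth drop look bigger. Save the reveal of missed moths for the end, where it makes a good finale without teaching people to search longer.

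Before building anything, reanalyse just the first 20 trials from your existing players. That is your fairest benchmark, because the full session includes practice and fatigue. Resampling those trials will also tell you how many visitors you need, probably a few hundred. Then try the short version on 30 or so new lab participants, using the museum screen, to catch any large shift before you change audience too.

On the floor, keep the screen away from glare, ask for age band and whether people have played before or had help, and save every trial so that you can see who gives up. If many leave early, offer ten scenes with an optional second round.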